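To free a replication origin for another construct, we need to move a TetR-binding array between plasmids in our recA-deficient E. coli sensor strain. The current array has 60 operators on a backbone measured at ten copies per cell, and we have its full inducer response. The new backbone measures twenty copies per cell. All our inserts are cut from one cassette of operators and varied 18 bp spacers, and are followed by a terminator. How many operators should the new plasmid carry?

Use 30 operators, which keeps the number of sites per cell unchanged.

The reasoning starts with what sets fluorescence. The reporter responds to free active TetR, R. If a cell contains N added sites with effective dissociation constant D, those sites hold about NR/(D + R) repressors. Two arrays leave the same amount free at every inducer dose when they share N and D and the cells make equal amounts of TetR.

Counting can mislead when one array has its operators inside promoters and the other has them bare, because bare operators sequester TetR more strongly. Here both inserts come from the same operator and spacer cassette. Their sites have the same context, so D can be taken as equal and only N needs matching.

1. Count the present sites. Sixty operators on each of ten plasmids give 600 sites per cell.
2. Divide by the new copy number. The replacement needs 600/20 = 30 operators.
3. Build that insert with the existing spacers and terminator, and confirm its length by restriction digest.
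4. Titrate the old and new strains together. Include each empty backbone, because a vector can change growth and output by itself.
5. Fit each curve to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness.
6. Compare K, leak and fold induction, which is (1 + α)/α. They should be close once any backbone effect is allowed for.
7. Repeat the digest after passaging, and check variation between cells, since repeats can be lost and repressor-binding arrays can add noise.

The existing inducer range should serve for the new strain, and the 30-operator design needs no adjustment for potency.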